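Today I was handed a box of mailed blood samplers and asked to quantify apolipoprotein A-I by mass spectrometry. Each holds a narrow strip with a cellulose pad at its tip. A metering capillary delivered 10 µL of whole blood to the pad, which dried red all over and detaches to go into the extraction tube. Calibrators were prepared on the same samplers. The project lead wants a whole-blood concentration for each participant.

Do I need to trim anything? I would if blood had separated along glass fiber and I were sampling part of the plasma zone. There, the 5 mm nearest the cells can give roughly twice the protein per area, so I would take the next 15 mm instead.

These pads hold a metered volume of unseparated blood, and all of it enters the tube. I have no plasma zone and no cutting position to choose. I will extract each pad intact, process the calibrators alongside, and read concentrations from their curve.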